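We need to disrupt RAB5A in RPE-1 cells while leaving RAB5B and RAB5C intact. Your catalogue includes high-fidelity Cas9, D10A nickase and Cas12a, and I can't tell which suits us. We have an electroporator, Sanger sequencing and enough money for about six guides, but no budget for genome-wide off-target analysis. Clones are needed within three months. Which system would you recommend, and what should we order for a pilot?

I'd choose high-fidelity Cas9, electroporated as a protein and guide complex. The RAB5 paralogues differ enough in DNA sequence for careful guide design to spare RAB5B and RAB5C. Nickase uses two guides per attempt, so it is only worthwhile if you can't find specific single guides, while Cas12a mainly helps with AT-rich targets.

Order the protein, three chemically modified sgRNAs, a RAB5A-specific antibody and primers for 500 to 700 bp amplicons covering the targets and corresponding paralogue sites. Use CRISPOR to pick guides in early shared coding exons, requiring each paralogue to lack the PAM or have at least three mismatches, preferably near it. Save the remaining guide money for a second round.

For the pilot, mix 50 pmol Cas9 with 100 pmol of one guide for 15 minutes and electroporate about 200,000 cells. Sequence at 72 hours alongside unedited cells and analyse with ICE or TIDE. Clone from the best two pools, ideally above 50% indels, using conditioned medium. If all three are poor, optimise electroporation before buying more guides.

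Screen about 24 clones for two frameshift alleles and protein loss, then sequence both paralogues and the top few predicted off-targets in your finalists. This should take eight to ten weeks. Keep clones from both guides, since a shared phenotype is your best inexpensive evidence against off-target effects.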